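To harvest more ammonia-oxidising archaea, growers supply more ammonium. Unless pyruvate rises with it, cell numbers can level off early, probably because pyruvate is spent destroying the cells' own peroxide. The culture goes on making nitrite and looks healthy. In general, an abundant main food is no assurance that cells have everything a task requires.

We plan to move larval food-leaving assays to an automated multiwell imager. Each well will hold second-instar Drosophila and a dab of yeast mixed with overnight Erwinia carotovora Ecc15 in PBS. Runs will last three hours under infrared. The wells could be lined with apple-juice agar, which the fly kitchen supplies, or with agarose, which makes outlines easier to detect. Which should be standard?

Yeast corresponds to the ammonium, a conspicuous food that invites us to assume the cells are provided for. The lining corresponds to the supporting supply, although no peroxide mechanism is implied. In ordinary dishes, larvae leave this mixture on nutrient agar and stay on agarose, apparently because yeast alone cannot reactivate stationary-phase bacteria. Agarose wells would probably give excellent images of false indifference.

The lining helps create the stimulus, so choose apple-juice agar and verify it at this smaller scale.

1. Rest patches in the lined wells for 30 minutes before loading larvae.
2. On the first run, include agarose wells, clean-yeast wells and a full-sized nutrient plate with contaminated yeast.
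3. Accept the format if larvae leave contaminated food in the apple-juice wells, as on the plate, and stay on clean yeast.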